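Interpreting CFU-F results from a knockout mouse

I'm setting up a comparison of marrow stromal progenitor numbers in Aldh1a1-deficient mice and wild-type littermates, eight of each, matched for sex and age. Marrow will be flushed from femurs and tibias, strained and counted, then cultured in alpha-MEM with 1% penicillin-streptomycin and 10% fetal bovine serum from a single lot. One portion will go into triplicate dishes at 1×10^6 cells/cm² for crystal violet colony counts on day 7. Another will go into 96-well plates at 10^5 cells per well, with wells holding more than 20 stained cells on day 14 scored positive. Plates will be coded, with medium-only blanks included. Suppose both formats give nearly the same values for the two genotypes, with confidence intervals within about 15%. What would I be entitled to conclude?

A CFU-F assay counts marrow cells that can adhere and divide enough to form a fibroblastic colony. Because you plate a known number of nucleated cells, it measures their frequency in the harvested marrow. The dishes give a direct count, while the 96-well format estimates frequency from the share of empty wells: the mean number of colony-forming cells per well is minus the natural logarithm of the negative fraction.

The main thing to consider with a negative result is whether the assay could have shown a difference. At 10^5 cells per well, nearly every well might be positive in both genotypes, and agreement would then reflect a ceiling. Mouse CFU-F frequencies are very roughly one to a few per 10^5 cells, often lower in flushed marrow, so this is possible, and you will see immediately from the plates whether it has happened. It would not overturn your conclusion, however, because discrete colonies counted on day 7 do not share that ceiling, and those counts also agree. Littermates, a single serum lot and coded plates make the comparison a fair one.

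You would be entitled to conclude that Aldh1a1 deficiency has no substantial effect on the frequency of colony-forming stromal progenitors in flushed long-bone marrow, at this age and under these culture conditions. Provided the interval describes the knockout-to-wild-type ratio, with each mouse as one replicate, differences much larger than about 15% are unlikely, although smaller ones remain possible. That is positive evidence of similarity.

Report CFU-F per million cells plated and the ratio with its confidence interval. Multiplying each frequency by that mouse's marrow cell yield will also give you the number recovered from its femurs and tibias.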